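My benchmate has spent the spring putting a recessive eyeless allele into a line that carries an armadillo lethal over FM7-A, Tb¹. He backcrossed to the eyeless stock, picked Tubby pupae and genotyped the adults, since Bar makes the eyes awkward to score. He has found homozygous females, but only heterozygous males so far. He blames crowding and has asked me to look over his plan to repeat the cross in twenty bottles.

Replace the balancer before setting up any more bottles. He should establish armadillo over a fluorescent FM7c and only then make eyeless homozygous.

More bottles cannot help, because the male he wants is inviable. In FM7-A, a translocation has moved the rDNA and essential X-tip genes onto an unmarked fourth chromosome. His balancer males are heterozygous because that chromosome keeps them alive. Females can lose it and survive on the tip of their second X, though he should expect fewer of them. Standard ratios for X and fourth markers therefore do not apply, and with armadillo males also dead, a homozygous line could never reproduce.

After rebalancing, fixing eyeless will also remove any leftover translocated fourth. To confirm the new balancer, he can repeat his cross and backcross to eyeless males, expecting about half the balancer sons to be homozygous. If he must keep FM7-A, the free duplication Dp(1;f)1187 rescues the males by providing the tip. His other FM7-A stocks can stay as they are for routine X balancing.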